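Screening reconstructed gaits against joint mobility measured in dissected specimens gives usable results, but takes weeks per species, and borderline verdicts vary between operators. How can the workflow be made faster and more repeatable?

I'd turn each species' mobility into a reusable digital envelope and have a script issue the verdicts. First log where the weeks go, since manual tracking and posing are usually the best targets.

For collection, fix rigid marker clusters to the bones, CT scan once, and record continuous manipulation, sweeping the limits at several long-axis rotations. Optical tracking is quickest for exposed bones, while biplanar X-ray is better for small or fleshed joints. Start with three to five specimens, and stop each recording when further sweeps add less than about 1 to 2% to the envelope volume. Standardize dissection state, keep tissues wet, precondition with about ten cycles, and use a load cell to define the limit at a size-scaled torque, because operators push differently.

For analysis, derive joint axes by fitting spheres and cylinders to the articular surfaces, with one reference pose and rotation order. Build an alpha shape in cosine-corrected Euler space, choose alpha by a fixed rule, and batch calculate each frame's angular distance from the boundary.

Report pass, fail or uncertain. To set the uncertain band, have two or three operators independently process the same specimens, and combine their spread with the variation between animals, estimated by how far each specimen exceeds the rest. Living motion can exceed a few cadavers' limits, so the band may need to span tens of degrees in small, cartilaginous joints. Reject a gait only when several consecutive frames lie far beyond the band or require bone interpenetration or disarticulation. Send only uncertain cases for blinded review, against poses from the living animal or an analogue where possible. That operator comparison also shows whether disagreement enters during manipulation, axis placement or scoring.

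If specimens are scarce, automated bone collision searches are a good first screen, provided you allow for cartilage and joint translation. They usually overestimate mobility, so they are better for excluding poses than supporting them. A motorized rig is worth building only if you expect many similarly sized joints.

Before switching, rerun one finished species and check that recorded strides from living animals aren't rejected. If cleanly tracked ones are, widen the band. Keep those as a standard test whenever the scripts change.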